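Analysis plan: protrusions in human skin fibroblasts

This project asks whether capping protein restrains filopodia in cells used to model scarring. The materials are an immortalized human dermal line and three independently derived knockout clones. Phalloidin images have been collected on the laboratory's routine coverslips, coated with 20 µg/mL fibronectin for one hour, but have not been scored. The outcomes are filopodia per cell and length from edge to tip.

Every existing image shows a strongly adherent cell type on a strongly adhesive coating. In that combination, capping protein loss can yield stress fibers and enlarged adhesions without extra filopodia, so these images alone cannot support a negative conclusion.

We will therefore culture all four lines in parallel on uncoated glass and poly-L-lysine as the primary conditions, retaining fibronectin as the comparator. Serum, sparse seeding and fixation time will be matched. Confocal settings will avoid saturation in the brightest line.

For each outcome, clone and independent plating, we will calculate:

Surface effect = (knockout − parental) on the weak surface − (knockout − parental) on fibronectin.

We will infer masking if the clones consistently exceed parental values under weak adhesion and the surface effect is positive. Enlarged vinculin patches on fibronectin will count as supporting evidence. Time-lapse recordings must confirm that the extra structures are growing filopodia and not retraction fibers.

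The expectation of more filopodia rests on qualitative evidence in mouse fibroblasts, so a pilot will establish the effect size and sample requirements here. Conclusions will be stated separately by substrate.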